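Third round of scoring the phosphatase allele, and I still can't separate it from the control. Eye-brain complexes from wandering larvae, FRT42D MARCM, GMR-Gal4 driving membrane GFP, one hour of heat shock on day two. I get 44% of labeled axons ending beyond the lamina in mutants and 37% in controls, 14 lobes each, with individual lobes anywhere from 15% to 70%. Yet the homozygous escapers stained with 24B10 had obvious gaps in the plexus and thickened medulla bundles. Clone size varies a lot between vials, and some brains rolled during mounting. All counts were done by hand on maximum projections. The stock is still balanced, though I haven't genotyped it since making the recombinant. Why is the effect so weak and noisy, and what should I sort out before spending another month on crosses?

The likeliest problem is that GMR-Gal4 also labels R7 and R8, which normally pass through the lamina. Your score therefore mixes mistargeted R1 to R6 axons with correctly targeted ones, and shifts with each clone's composition. That would explain the 37% control baseline, and more lobes won't fix it. You may also be counting Bolwig's nerve, the larval optic nerve, which runs past the lamina and can stay GFP-positive with this driver despite Gal80. That adds one false overshoot per lobe, which matters most when clones are sparse.

I'd work in this order:

1. Verify the stock now, since the allele could have been lost during recombination. Use PCR or sequencing, or test complementation against the original allele or a deficiency. Confirm that the gene is on 2R, the only arm FRT42D makes homozygous.

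2. Change the readout. Ro-tau-lacZ labels R2 to R5 in third instars, so controls should show only Bolwig's nerve, which it also labels, and a few nearby axons beyond the lamina. Stain for beta-galactosidase and GFP, and score double-positive axons beyond the lamina that trace back to a GFP-positive cell body in the disc. Try the marker in escapers too, as your positive control.

3. Score blind in the stacks, excluding the nerve. Check how it looks in unshocked larvae of your MARCM genotype first. Projecting a rolled brain can put lamina endings over the medulla. Reslice your existing images and look for plexus gaps at large clones. For new samples, use spacers and a consistent orientation, and treat each animal as one replicate.

4. Make larger, more consistent clones. Small ones may retain enough phosphatase to target normally, or follow wild-type neighbors. Use 4 to 6 hour egg collections, uncrowded vials and a one hour shock in a 37°C water bath at a fixed age, around 24 to 36 hours after laying.

If the stock checks out, my next cross would use ey-FLP with an FRT42D cell-lethal chromosome and Ro-tau-lacZ, alongside a plain FRT42D control. This makes most of the retina mutant without heat shock, and about ten animals each should reveal a strong defect.

A phenotype there justifies returning to MARCM to test cell autonomy. If those animals look normal, the escaper defect may reflect a requirement in the brain or a second mutation, so stain allele-over-deficiency larvae with 24B10 to see whether it maps to your gene.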